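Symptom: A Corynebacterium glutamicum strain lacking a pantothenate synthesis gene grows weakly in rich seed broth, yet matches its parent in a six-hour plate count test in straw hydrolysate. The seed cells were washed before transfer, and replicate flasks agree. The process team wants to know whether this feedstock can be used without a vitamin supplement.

Possible cause: The cells may be living on coenzyme A made from pantothenate in the seed broth. It survives washing and is recycled, so a pool too small for fast growth in broth may still fund several divisions in hydrolysate. This explanation is extrapolated from limited evidence in another organism and needs testing in yours.

Remedy: Change the seed culture first. Confirm that the mutant requires pantothenate in defined medium, then find a dose that restricts yield without killing cells. Leaving it out altogether will give no usable seed. Raise mutant and parent at both restricted and plentiful doses. Transfer each into hydrolysate with and without pantothenate, optimizing that addition separately. Start dilute enough to allow many generations, and calculate doublings as log2(final count/initial count).

Interpretation: Plan to supplement if only the restricted mutant levels off early and pantothenate corrects it. If the vitamin does not help, check seed viability and uptake. If the restricted mutant tracks its parent throughout without additions, the deleted step is dispensable in this feedstock.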